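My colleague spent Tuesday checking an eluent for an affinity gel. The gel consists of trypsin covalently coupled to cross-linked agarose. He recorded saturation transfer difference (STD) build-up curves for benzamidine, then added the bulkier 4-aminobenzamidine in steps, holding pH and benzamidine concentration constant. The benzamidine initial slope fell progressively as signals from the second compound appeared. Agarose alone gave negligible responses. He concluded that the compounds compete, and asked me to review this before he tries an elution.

His conclusion is sound, and he should go ahead. The same spectral pattern would be ambiguous in a gel built from small molecules that move between fibres and solution. There, a newcomer can become part of the fibres, increase the amount of solid and alter release rates. One would need dissolved gelator concentrations and solid-state carbon spectra before saying what a weaker response meant.

His material, however, is a cross-linked support carrying a set quantity of trypsin. Each enzyme molecule has one primary specificity pocket, and neither compound builds the network or creates more pockets. The agarose blank also shows that the responses depend on the protein. Ordinary competition analysis applies, and a search for co-assembly would add nothing.

He has already limited relaxation and rebinding bias by comparing initial slopes. To finish, he should divide each benzamidine slope by its value without competitor and plot that ratio against 4-aminobenzamidine concentration. He can report the decline as evidence of displacement and use the curve to choose a starting concentration for elution.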